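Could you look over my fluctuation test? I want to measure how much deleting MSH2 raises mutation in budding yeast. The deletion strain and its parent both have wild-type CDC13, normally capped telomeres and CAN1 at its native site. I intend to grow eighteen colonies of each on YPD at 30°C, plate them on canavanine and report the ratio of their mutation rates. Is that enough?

Your design answers the question. Native CAN1 is only 33 kb from a chromosome end, which matters in a capping mutant such as cdc13-707fs. There, long single-stranded DNA can cover the gene and raise its mutation rate in cells that look perfectly well. Both of your strains cap their telomeres normally, so the standard reporter and the standard interpretation apply.

1. Suspend each colony separately in water, taking the whole colony.
2. Plate a dilution on YPD to obtain N, the number of viable cells in the colony.
3. Plate on arginine drop-out medium containing 60 mg/L canavanine, diluting the deletion strain enough to keep its plates countable.
4. Correct for dilution and divide resistant cells by viable cells to obtain the frequency f.
5. Solve μ = f/ln(Nμ) numerically for each colony, and take each strain's median rate with its 95% confidence interval.

Leave CAN1 where it is, and report the ratio of the two medians as the effect of losing MSH2.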